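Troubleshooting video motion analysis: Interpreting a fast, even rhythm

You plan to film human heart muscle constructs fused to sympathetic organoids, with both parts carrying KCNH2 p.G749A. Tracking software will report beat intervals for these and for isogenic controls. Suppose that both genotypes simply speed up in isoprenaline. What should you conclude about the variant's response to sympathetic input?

Sympathetic triggering remains untested, because isoprenaline misses the irregularity that nicotine under atropine provokes in such mutant tissue. This is known for muscle rings, so check your own format. Film both innervated genotypes during a separate challenge with 30 µM nicotine under 100 nM atropine. For each drug, compare interval standard deviation with baseline and look for extra contractions. Treat neuron-free mutant constructs with nicotine and atropine too, where a rise above their own resting irregularity would suggest a direct drug effect. Withhold any negative verdict until both challenges are done.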